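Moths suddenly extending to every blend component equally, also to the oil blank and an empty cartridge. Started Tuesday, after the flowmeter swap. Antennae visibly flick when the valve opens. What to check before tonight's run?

The moths are most likely responding to a mechanical puff. The antennal flick and the timing suggest that the new flowmeter passes more air than you think, or that pressure builds behind the closed valve. Check in this order:

1. Measure the actual flow at the outlet with a bubble meter or another trusted meter, with the valve open and closed. Check the new meter's units, range and calibration gas, since the same reading can mean a very different flow. Reset to your pre-Tuesday values.

2. Look for a kick at onset by putting a sliver of tissue where the moth sits. It should barely change when the valve fires. If it jumps and settles, vent the stimulus line between puffs or, better, use a three-way valve to switch between blank and odour cartridges so that total flow stays constant.

3. Trace the tubing disturbed in the swap for leaks, exchanged lines or a bypassed charcoal filter or humidifier. Confirm that the continuous carrier is running, since it masks the puff. A humidity step can also trigger extension in thirsty moths.

4. If the airflow is smooth but blanks still work, suspect contamination from the new meter or odour pushed back into shared tubing. Fit clean tubing and fresh cartridges, and put the charcoal filter downstream of the meter, ahead of the cartridges.

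The quickest way to separate these is to try five or six spare moths with a fresh empty cartridge after each change. If responses vanish along with the flick, it was mechanical. If they outlast it, look at humidity and contamination. Refitting the old meter, if it works, is a good fallback.

Run tonight only if about ten moths show blanks back at your usual baseline while still responding to a positive control odour. Flag everything collected since Tuesday and start with fresh animals, because those trained since then may have learned the puff as the cue.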